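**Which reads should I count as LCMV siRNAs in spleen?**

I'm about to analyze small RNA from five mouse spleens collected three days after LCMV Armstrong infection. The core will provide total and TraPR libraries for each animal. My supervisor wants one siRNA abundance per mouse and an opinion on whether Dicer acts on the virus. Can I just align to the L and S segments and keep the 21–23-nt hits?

**Best answer:** These libraries collect short RNAs whatever made them. In infected spleen, reads with one non-templated 5′ G and 19 bases matching a segment end create a 20-nt peak, and TraPR enriches them. In stem-cell TraPR libraries, 21-nt terminal reads are abundant, so your window may overcount too.

Align 18–32-nt reads to mouse plus complete viral segments, allowing soft-clipping and including up to three clipped bases in read length. Flag terminal reads with the extra G, which is a trailing C in reverse-strand records. Check whether your reference already contains it.

For each mouse, work out 21–23-nt counts per million 18–32-nt reads, length peaks and phasing, both including and excluding flagged reads. Keep the ends, and examine each strand's phasing over the terminal 100 nt and the full segment. Only 22-nt steps continuing inward from the terminal stack support Dicer processing.

Flagged reads could be breakdown fragments or real siRNAs, and this comparison won't say which. Give your supervisor the ordinary count if the conclusions agree, and both counts if they don't.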